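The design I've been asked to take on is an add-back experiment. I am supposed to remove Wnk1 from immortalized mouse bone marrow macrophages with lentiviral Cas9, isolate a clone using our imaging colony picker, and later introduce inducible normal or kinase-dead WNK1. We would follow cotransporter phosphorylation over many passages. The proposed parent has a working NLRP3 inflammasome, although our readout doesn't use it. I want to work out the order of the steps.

Everything here depends on a clone that grows with no WNK1 before either construct goes in. The proposed parent won't supply one. Wnk1 nulls aren't recovered by editing and cloning these cells when their inflammasome is intact, and a colony picker can only choose among colonies that exist.

So my first step is to get a parent deficient in ASC, NLRP3 or caspase-1. Any of the three permits ordinary cloning. I don't need to settle whether the lost cells die or merely stop expanding to make that choice.

Next I'll transduce with Cas9 and Wnk1 guides, enrich the transduced cells, and have the picker collect about thirty well-separated colonies. Roughly six should be null. I'll establish that by sequencing and immunoblotting before adding anything back, since transgene expression would confuse the blot.

Only then will I introduce normal WNK1, the kinase-dead version and an empty vector. All three will share the inflammasome defect, which our readout can tolerate. I'll build the whole series on an ASC-deficient parent.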